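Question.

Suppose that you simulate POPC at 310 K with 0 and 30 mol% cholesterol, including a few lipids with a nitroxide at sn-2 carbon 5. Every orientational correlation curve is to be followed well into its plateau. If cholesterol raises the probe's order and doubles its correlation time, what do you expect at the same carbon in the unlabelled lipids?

Model answer. Runs that are too short would be the usual concern, but these curves reach their plateaus.

The question asks us to infer one molecule's response from that of a modified version. A tag can report faithfully on the range of a motion while having a pace of its own, so agreement in one property doesn't carry over to the other.

Copying the doubling to POPC could therefore invent a slowdown. Arguing that tighter confinement means quicker relaxation could invent a speed-up, because it assumes an unchanged diffusion coefficient. In simulated fluid DPPC, both arguments can fail: upper-chain order rises strongly and the host's effective time barely moves, even as the probe slows twofold. This has no established explanation, and other groups report mixed results.

For POPC, I would tentatively expect higher order with a similar time, and then check. I would calculate the P2 autocorrelation of the unit vector perpendicular to both C–H bonds at that carbon, since a single C–H bond behaves differently. A fit with two exponentials and a free plateau gives the order from the plateau's square root, and the time from the weighted mean of the decay constants. If the expectation holds, the host's time with cholesterol divided by its time without should lie near one.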